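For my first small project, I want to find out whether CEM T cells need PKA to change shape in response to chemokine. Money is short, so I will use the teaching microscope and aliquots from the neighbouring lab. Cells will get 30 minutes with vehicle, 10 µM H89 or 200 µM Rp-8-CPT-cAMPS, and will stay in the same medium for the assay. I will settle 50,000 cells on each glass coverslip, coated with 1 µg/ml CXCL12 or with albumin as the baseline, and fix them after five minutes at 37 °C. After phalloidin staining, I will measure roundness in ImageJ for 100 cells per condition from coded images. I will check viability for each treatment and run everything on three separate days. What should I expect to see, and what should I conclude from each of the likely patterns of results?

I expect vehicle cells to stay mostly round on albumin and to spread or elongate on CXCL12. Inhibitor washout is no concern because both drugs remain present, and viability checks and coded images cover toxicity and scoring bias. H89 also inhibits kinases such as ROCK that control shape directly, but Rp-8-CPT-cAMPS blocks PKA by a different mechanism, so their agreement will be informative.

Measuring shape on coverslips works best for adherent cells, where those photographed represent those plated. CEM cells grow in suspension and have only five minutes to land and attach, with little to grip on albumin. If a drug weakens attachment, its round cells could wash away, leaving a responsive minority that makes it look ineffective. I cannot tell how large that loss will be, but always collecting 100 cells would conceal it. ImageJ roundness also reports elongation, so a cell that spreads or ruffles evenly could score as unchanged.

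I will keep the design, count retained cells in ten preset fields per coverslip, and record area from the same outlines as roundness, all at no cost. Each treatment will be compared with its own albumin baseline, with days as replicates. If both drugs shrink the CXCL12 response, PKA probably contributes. Disagreement is harder to read, because a selective drug's failure counts only if it was blocking its target during stimulation. What does each drug have to compete against? H89 faces ATP, which should stay fairly steady, but the analogue faces cAMP, which signalling can change quickly. I have not measured cAMP, and the receptor's Gi coupling does not exclude a brief rise by another route. Plenty of CXCL12 might therefore defeat the analogue while PKA still drives the shape change.

An effect of H89 alone will leave PKA open. My next step would be to keep the analogue at 200 µM and compare coatings of 1 and 0.3 µg/ml, provided vehicle cells still deform on both. A block at the lower dose would suggest that PKA contributes, without proving competition. I would favour another kinase only if deformation persisted with PKA demonstrably suppressed. If neither drug acts, or only the analogue does, I will draw no firm conclusion, and unresponsive vehicle cells mean that the assay needs fixing.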